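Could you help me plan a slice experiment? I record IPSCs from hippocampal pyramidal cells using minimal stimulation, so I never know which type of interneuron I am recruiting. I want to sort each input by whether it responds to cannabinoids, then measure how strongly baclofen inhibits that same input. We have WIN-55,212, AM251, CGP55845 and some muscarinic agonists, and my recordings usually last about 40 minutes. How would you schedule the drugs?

The usual test applies WIN for 10 minutes or more, but this lipophilic drug then washes out poorly, and reversing it with AM251 leaves CB1 receptors occupied during baclofen. That seems to force WIN to the end. However, sorting inputs needs only a partial response, and a brief pulse under fast flow can reverse, probably because little drug accumulates in the tissue.

1. Perfuse submerged 300 µm slices at 10-12 ml/min and about 32 °C, with ionotropic glutamate receptors blocked. Stimulate just above threshold every 10 seconds for a 5-minute baseline.
2. Apply 1 µM WIN for 2 minutes and stop, even if the response is still falling. Expect sensitive inputs to lose roughly 40%, with wide scatter. Average the sweeps covering the dip, including failures, and compare them with equally long baseline windows.
3. Wash for about 5 minutes without any antagonist. Proceed only when the mean amplitude is stably within its baseline range. Otherwise, wash longer or discard the recording.
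4. Apply 10 µM baclofen for 5 minutes, measuring during minutes 3-5. With a potassium-based internal at −65 mV, an outward current of roughly 90 pA confirms delivery.
5. Replace baclofen with 5 µM CGP55845. Recovery argues against rundown.
6. For WIN-insensitive inputs, finish with 10 µM arecaidine but-2-ynyl ester tosylate, an M2 agonist that roughly halves putative parvalbumin inputs.

Above all, keep the pulse length and flow as written, because the evidence for recovery is limited to those settings. If your conditions differ, check washout in pilot recordings. Should it fail, apply WIN last or screen with depolarization-induced suppression of inhibition.

A recovered amplitude does not prove that every receptor is drug-free, so add baclofen-first controls if receptor interactions matter. Use the dip only for classification, since it probably underestimates maximal CB1 inhibition.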